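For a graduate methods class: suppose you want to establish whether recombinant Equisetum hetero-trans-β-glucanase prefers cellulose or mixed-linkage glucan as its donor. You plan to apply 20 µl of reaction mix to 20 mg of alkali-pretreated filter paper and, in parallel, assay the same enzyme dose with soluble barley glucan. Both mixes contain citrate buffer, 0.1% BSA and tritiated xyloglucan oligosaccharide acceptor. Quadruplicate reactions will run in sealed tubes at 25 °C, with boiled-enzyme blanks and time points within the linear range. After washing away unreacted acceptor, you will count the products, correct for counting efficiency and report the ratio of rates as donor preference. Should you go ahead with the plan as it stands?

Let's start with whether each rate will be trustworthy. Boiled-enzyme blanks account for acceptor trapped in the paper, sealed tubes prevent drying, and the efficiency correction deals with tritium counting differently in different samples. That leaves the enzyme itself, which could adsorb to paper but meets no comparable surface in the glucan solution. Any resulting loss of activity would go straight into our ratio, and could look perfectly linear and reproducible. How do we know that a routine amount of BSA protects it when all the liquid is soaked into fibres? Matching the two mixes gives no such assurance.

What has been found in limited testing of this enzyme, and could not be worked out from the recipe, is that 0.1% BSA can leave much of its activity on cellulose hidden, and that roughly 3% brings it out while changing soluble-donor rates very little. The extra protein probably keeps it from sticking.

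We should hold off on the ratio, given the risk of making cellulose look poorer than it is. Let's assay both donors across 0.1 to 5% BSA, and check whether more enzyme can be washed back out of the paper as BSA rises. We can then compare rates at a concentration where activity on paper has plateaued. A ratio that still shifts with BSA should not be called donor preference.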